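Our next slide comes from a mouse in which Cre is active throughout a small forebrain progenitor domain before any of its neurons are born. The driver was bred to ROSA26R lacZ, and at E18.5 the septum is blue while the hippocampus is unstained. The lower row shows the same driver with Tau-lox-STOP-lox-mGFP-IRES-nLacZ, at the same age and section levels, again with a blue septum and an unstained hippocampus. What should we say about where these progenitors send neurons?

We should say what the pictures suggest: the lineage supplies the septum, and we detect no hippocampal contribution at this age.

When would I hesitate over a white region? First, I would hesitate if Cre were weak or came on after the neurons had been produced. Here it acts early and across the domain. Second, I would hesitate if ROSA26R were our only evidence and had never been validated in those cells. It generally labels forebrain neurons well, yet there are qualitative signs that it overlooks some in the Fgf8-CreER and Fgf17-CreER lineages. Different labs have had different experiences, so check that in your own material when absence matters.

Now look at the lower row. A separate reporter, expressed from a neuronal locus, gives the same pattern under matched conditions. If ROSA26R alone were overlooking hippocampal descendants, we would expect to see them there. We do not, so we have no reason to breed more mice. Write down the ordinary reading, name the driver, age and reporters, and move on.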